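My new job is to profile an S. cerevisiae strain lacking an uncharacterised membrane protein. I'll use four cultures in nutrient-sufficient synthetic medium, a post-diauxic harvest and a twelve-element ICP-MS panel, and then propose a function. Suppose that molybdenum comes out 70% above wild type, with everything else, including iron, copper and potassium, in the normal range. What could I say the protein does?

I'd be tempted to name the function after whichever element moved. Yet cells may stabilise the elements they depend on and let the others wander, so the one that moves needn't be the one whose handling is broken. This yeast doesn't need Mo. Proposing a molybdate transporter could cost me months on the wrong pathway.

High Mo alone is a profile that FET3, FTR1 and CTR1 deletions can give, though it's unexplained, lightly documented, and some labs see low Fe or Cu in uptake mutants. My first hypothesis would be iron deficiency, direct or through copper supply, despite the normal iron. Mitochondrial trouble comes next, and normal K wouldn't exclude it.

I'll run those three deletions alongside, watching Mo, Fe and Cu. Before touching molybdate transport, I'll test growth under iron chelation, iron-regulon induction, respiration on glycerol, and whether extra iron or copper normalises Mo.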